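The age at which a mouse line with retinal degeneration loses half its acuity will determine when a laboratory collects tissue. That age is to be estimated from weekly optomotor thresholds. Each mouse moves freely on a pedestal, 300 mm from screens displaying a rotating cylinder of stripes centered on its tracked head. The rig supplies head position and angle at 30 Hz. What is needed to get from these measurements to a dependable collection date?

The date inherits any bias in the thresholds, so begin with how they arise.

Let p be head position and c the cylinder center. An offset d at screen distance D distorts spatial frequency by up to about d/D, which suggests setting c = p.

But then a head jerk J produces a slightly delayed shift J, expanding the stripes on one side. This can resemble looming and evoke another jerk. The resulting oscillation could lower thresholds and misplace the date.

To weaken that feedback, set c[t] = (p[t] + ... + p[t−N+1])/N, initializing every entry to the first valid position. It follows that c[t] − c[t−1] = (p[t] − p[t−N])/N, so the jump becomes N steps of J/N. A temporary 9 mm offset costs only about 3%. Rotation and scored angles skip this filter.

N cannot be derived, because the animal's reaction has only been described qualitatively. Start at 20, log p and c with live mice, and increase N until shifts and jerks stop triggering each other. Hold it constant across all weeks.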